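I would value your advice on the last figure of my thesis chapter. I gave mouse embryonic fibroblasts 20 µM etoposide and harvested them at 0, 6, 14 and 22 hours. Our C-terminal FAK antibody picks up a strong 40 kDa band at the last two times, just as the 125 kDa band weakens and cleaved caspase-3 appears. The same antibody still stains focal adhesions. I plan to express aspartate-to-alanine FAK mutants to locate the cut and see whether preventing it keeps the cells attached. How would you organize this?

A C-terminal antibody recognizes its epitope whether the protein carrying it was cut from FAK or made separately. The FAK gene has an internal promoter for FRNK, which matches FAK from methionine 693 onward and runs near 40 kDa. Etoposide can induce it in fibroblasts while FAK is lost independently. Your timing and caspase signal therefore cannot establish cleavage, and endogenous FRNK would turn up with every mutant you built.

Start with the deciding experiment. Confirm where your epitope lies, then obtain fibroblasts lacking full-length FAK through disruption of an upstream exon. Read the allele description carefully, because the FRNK unit must remain intact. Treat them beside matched controls for 22 hours. If the band appears without any FAK to cut, drop the mutants as a way to explain it.

Next, gather supporting evidence in your own cells. Add QVD-OPh, verify that caspases are blocked, and see whether the band survives, as FRNK should. Give other dishes 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide together with etoposide. Either should suppress FRNK, although both can also affect apoptosis, so suppression is not proof.

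Then identify the message by RT-PCR. FRNK's unique noncoding first exon should rise, a FAK-only region should stay level, and a shared region should increase. For confirmation, delete the FRNK-specific noncoding region and look for loss of the band with FAK expression retained.

Treat the fading upper band as its own question. Protection by E64d and overlap with LAMP2 would point toward lysosomes, though tentatively, since E64d inhibits calpains too.

Finally, restain with paxillin and a kinase-region or phosphotyrosine 397 antibody alongside your current one. Those apparently unchanged adhesions may now contain FRNK in place of FAK.

If the chapter is due first, describe a 40 kDa C-terminal immunoreactive band consistent with induced FRNK, and present FAK loss and caspase activation as concurrent observations.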